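A thousand bases on either side: that's how much flanking DNA people customarily include with the genes used to train gene-finding software. That length can cost the program SNAP a good deal of exon accuracy while hardly touching GlimmerHMM. Nobody knows why, but a shared training file tilts the contest.

Now take newborn mice with brain injury. Give exendin-4 and semaglutide at the same dose, and the first can protect while the second appears to fail. Semaglutide drives their blood sugar down, which probably cancels its benefit. In each field, somebody fixes a number for fairness, and the number favours one contestant.

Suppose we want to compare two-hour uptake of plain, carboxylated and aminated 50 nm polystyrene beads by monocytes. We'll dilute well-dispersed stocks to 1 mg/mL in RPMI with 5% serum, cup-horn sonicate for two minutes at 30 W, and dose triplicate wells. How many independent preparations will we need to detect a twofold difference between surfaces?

Before calculating, ask what we'd be replicating. The beads are our contestants, and the sonicator setting is our flank length or drug dose. If it disadvantages one surface, it will do so in every preparation. We'd be comparing clusters with single beads, which can shift uptake either way, and more replicates would just make us more confident in a misattributed difference.

And here we know which surface suffers, though not the mechanism. This sonication leaves plain and carboxylated beads dispersed but aggregates aminated ones. You might blame the medium, since their zeta potential falls almost to zero. Yet with vortexing alone they begin mostly single.

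So first split each dilution, vortex one portion and sonicate the other. Size both at once by light scattering, with a medium blank. Take the gentlest treatment that reproducibly gives one main peak near the bead size and a polydispersity index of around 0.2 or less. Then run an uptake pilot with those matched dispersions, and calculate your replicates from its variance.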